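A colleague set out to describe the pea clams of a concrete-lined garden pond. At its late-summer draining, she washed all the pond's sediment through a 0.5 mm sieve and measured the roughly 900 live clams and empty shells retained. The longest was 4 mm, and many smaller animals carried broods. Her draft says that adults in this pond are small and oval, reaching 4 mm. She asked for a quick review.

A collection's largest shell reflects only the sediment that was actually searched. When shallow tows or small cores leave most of it untouched, bigger and differently shaped burrowers can go unseen, however many breeding animals are caught. This colleague sieved everything down to concrete, leaving no deeper layer or unvisited patch, and even a lone large clam would have stayed on the mesh. Her statement about this pond is sound. She should report the 4 mm maximum, illustrate the outline from her biggest shells and submit the description as drafted.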